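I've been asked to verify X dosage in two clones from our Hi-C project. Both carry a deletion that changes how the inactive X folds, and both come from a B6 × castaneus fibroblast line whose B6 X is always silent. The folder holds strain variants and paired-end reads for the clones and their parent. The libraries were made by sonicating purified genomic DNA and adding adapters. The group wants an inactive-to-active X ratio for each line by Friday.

Altered folding makes me pause. In Hi-C libraries, contacts within a chromosome can inflate the inactive X, more so in some edited clones than in their parent, and there I would count only pairs between chromosomes. But these libraries come from sheared, purified DNA. No contacts were captured, so folding has no such route into the counts. Pairs spanning two chromosomes would mostly be chimeras or mapping errors, and selecting them would waste nearly all my data. Ordinary coverage is the right measure.

I'll remove duplicates, keep all confidently mapped fragments that cover a strain variant, and count each fragment once. For each line, I'll divide B6/castaneus on the X by B6/castaneus across the autosomes to correct general mapping bias, after setting aside any autosome that looks aneuploid.

A value near 1, within the autosomal scatter, means the two Xs are equally abundant. About 2 would indicate an extra inactive X, and about 0.5 an extra active one. If the group also wants absolute numbers, we will need chromosome spreads.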